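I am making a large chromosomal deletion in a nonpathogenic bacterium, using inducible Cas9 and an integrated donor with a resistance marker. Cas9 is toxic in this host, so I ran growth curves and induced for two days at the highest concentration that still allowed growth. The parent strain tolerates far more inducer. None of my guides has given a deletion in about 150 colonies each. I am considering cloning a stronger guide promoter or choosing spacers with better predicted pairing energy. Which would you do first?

I would change the Cas9 induction before doing either. Your growth curves found the dose that cells tolerate continuously, and that is not the ceiling for editing. They can often survive several times as much for one generation and then form colonies once the inducer is gone. Long, mild induction can serve strong guides while making weaker ones look dead, probably because Cas9 is limiting. If so, making more guide RNA will not help.

You can test this with the strains you have.

1. Take about five times the concentration that arrests growth, staying below what the Cas9-free parent tolerates. Add a lower and a higher dose within that limit, an uninduced control and your present treatment.
2. Grow the cells with selection and without inducer.
3. Wash them into fresh medium and induce for one generation, measured from uninduced growth. Leave out selection for any marker that repair removes.
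4. Plate without inducer or that antibiotic, allow full recovery, and count survivors.
5. Patch colonies with and without the donor antibiotic. Check sensitive ones by PCR from outside the homology arms, and sequence the products.
6. Use the condition with the best confirmed deletion frequency that leaves enough colonies to screen.

A rescued guide may still delete in only around one colony in a hundred. For a 95% chance of finding frequency p, screen about 3/p colonies, which is 300 at 1%. Your current screens only show that each guide is below about 2% under mild induction.

The support for this approach is narrow, and the dose and timing are starting points, which is why you need the controls. Do not expect a benefit if the promoter is already saturated, repair is the bottleneck, or the inducer itself harms the cells. Some guides will fail even after a pulse. Replace those, and use more negative pairing energy only to break ties, since its predictive value is uncertain.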